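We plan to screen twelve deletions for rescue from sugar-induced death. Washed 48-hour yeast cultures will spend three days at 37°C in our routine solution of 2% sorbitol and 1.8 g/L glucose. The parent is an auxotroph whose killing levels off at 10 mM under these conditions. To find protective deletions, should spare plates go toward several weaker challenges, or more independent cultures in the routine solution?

A single, maximally effective challenge makes me check for overshoot, since excess stimulus can sustain a response after part of its machinery is gone. In prostate cancer cells, harsh chemical stress conceals a receptor's help in assembling RNA-protein granules, probably by overwhelming the need for it. Likewise, conventional 2% glucose (110 mM) kills yeast no better than about 10 mM, yet can hide three logs of protection.

That masking needs glucose well beyond the start of the plateau. Your 1.8 g/L is 10 mM, so there is no such excess. You are already at the lowest dose that fully kills your parent, where rescue has room to show. Keep the routine solution, spend the plates on independent cultures, and compare each deletion's surviving fraction with the parent's.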